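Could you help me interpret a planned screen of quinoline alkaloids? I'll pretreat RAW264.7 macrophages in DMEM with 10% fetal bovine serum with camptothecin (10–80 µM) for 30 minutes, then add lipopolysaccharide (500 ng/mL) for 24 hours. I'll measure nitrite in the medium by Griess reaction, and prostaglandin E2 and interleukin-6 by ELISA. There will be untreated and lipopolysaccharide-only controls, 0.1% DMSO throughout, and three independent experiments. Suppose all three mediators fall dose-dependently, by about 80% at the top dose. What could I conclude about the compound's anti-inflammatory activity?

Let's follow the mediators from their source. Each is made by living cells and accumulates for 24 hours, so we measure output per cell multiplied by the number of working cells over time. Nitric oxide partly ends up as nitrate, which Griess misses, but that fraction should be similar across wells. Nothing downstream corrects for lost cells.

How much loss would matter? An 80% fall needs about a fifth as many productive cells, averaged over the incubation. Camptothecin traps topoisomerase I on DNA, breaking replication forks and obstructing transcription, and RAW264.7 cells divide rapidly. Some drug opens to the inactive carboxylate, but submicromolar to low micromolar doses commonly kill dividing cells, and we are far above that. Apoptosis would begin within hours, before most nitrite has accumulated, and all three mediators would fall together.

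So we couldn't conclude that it is anti-inflammatory, because cytotoxicity is the likeliest main explanation. We should titrate down to roughly 10 nM to 1 µM and measure viable cell counts and LDH release in the same lipopolysaccharide-treated wells at 24 hours. Suppression at doses that preserve about 90% of viable cells would support activity, although we would still need to exclude general transcriptional inhibition.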